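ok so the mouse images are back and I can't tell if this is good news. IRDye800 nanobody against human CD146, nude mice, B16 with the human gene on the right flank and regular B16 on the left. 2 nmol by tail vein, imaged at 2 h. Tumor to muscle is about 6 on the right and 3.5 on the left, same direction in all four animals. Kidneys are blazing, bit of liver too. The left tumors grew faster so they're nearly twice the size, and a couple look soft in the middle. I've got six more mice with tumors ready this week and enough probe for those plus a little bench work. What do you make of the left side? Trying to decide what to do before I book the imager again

It's encouraging, but it doesn't prove specificity yet. The left side is most likely passive retention: big, leaky tumors with necrotic centers hold on to probe, and cyanine dyes like IRDye800 can stick to dead tissue. Two hours is also early enough for unbound probe to linger. Blazing kidneys are normal for a nanobody, and some liver is common with this dye.

The other real possibility is binding to mouse CD146, which is on tumor vessels and can be on B16 itself. Free dye or aggregates come third. Before booking, I'd do the following:

- Stain both lines with about 1 to 100 nM probe, with and without a 100-fold excess of unlabeled nanobody. Blockable parental binding suggests cross-reactivity. Test recombinant mouse CD146 too, since negative B16 cells wouldn't exclude vessel binding.
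- Run the probe on a gel and scan at 800 nm for free dye. Size exclusion will remove that and aggregates. Aim for about one dye per nanobody or less.
- If you kept the tumors, cut them and scan the faces. A bright soft center points to necrosis, while signal in the viable rim fits leakage or binding.

Then I'd give three mice your probe and three an irrelevant nanobody with matched dye loading. If the left side is equally bright in both groups while the right drops with the control, the left is passive and your targeting is real. Without a labeled control, block three mice with a 50- to 100-fold excess of unlabeled nanobody. A drop on the left as well would suggest mouse CD146 binding.

Keep the 2 nmol dose for comparability, and image at 2, 4, 6 and 24 hours, since passive signal should generally clear faster. Go soon, before these tumors soften, and balance sizes between groups. Finish by weighing and scanning the excised tumors, and note their color, because melanin absorbs even at 800 nm and unequal pigmentation can skew your comparison.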